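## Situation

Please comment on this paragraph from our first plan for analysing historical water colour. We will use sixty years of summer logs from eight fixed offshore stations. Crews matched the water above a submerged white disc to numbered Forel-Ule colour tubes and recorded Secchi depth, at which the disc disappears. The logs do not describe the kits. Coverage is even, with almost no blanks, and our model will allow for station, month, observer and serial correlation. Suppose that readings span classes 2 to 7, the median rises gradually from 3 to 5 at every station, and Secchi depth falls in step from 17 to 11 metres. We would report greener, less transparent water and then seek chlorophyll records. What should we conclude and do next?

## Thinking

The main thing to ask is whether sixty years of changing practice could produce this pattern without a change in the water.

Undocumented kits are the obvious candidate. Forel-Ule tubes contain coloured solutions that can age, and replacements can differ, so a shared kit could shift readings at all eight stations. However, replacement would tend to produce steps or resets, whereas your change is gradual. More decisively, Secchi depth does not use the tubes, so their deterioration could not remove six metres of visibility.

The disc is common to both measurements, and a yellowing or dirty one could look greener and disappear sooner. But disappearance depth depends only roughly logarithmically on the disc's contrast. A fall from 17 to 11 metres would require gross deterioration, progressing for decades without cleaning or replacement. That is not a credible main explanation. Viewing colour over a white disc does affect the class assigned, but a consistent method does not create a trend, and raising the disc as visibility falls presupposes a real loss of clarity.

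Changes in crews, sampling dates or locations fare no better. The stations are fixed, coverage is even, and you allow for month and observer. Readings of 2 to 7 also sit clear of the scale's ends, so there is no sign of values piling up at a limit, and the near absence of blanks leaves little room for selective omission of unmatched colours. Finally, the two changes agree physically, since water moving from blue towards green generally becomes less transparent.

I would therefore be confident in reporting that summer water at these stations became greener and less transparent, with median colour shifting from class 3 to 5 and Secchi depth falling by about a third. Your paragraph rightly stops short of naming a cause, as phytoplankton, dissolved coloured matter and particles can all contribute. Go ahead with the analysis as written, and then seek the chlorophyll records.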